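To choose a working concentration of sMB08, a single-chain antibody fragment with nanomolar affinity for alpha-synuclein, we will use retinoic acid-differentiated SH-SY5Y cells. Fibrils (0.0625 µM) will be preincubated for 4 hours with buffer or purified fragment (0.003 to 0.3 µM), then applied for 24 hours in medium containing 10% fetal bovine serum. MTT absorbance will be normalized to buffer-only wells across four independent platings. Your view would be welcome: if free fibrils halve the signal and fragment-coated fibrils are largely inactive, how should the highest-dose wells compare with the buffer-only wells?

The highest dose provides about a fivefold molar excess of fragment, taking the fibril concentration as monomer equivalents. At 300 nM, the fragment is also well above a low-nanomolar dissociation constant, and four hours is ample for binding, so most accessible sites should be coated.

Could the extra protein raise the MTT signal regardless of binding? For a fragment of roughly 27 kDa, 0.3 µM is about 8 µg/mL, whereas 10% serum already supplies roughly 4 mg/mL to every well. An increase of about 0.2% is far too small to feed the cells or shield them nonspecifically enough to reverse a 50% loss.

The lowest dose supplies only about one fragment per twenty subunits, so the series should run from little protection to nearly complete protection. The highest-dose wells should read close to the buffer-only wells, at roughly 90 to 100%, against 50% for fibrils alone. Choose the lowest concentration that reaches that level consistently across the four platings.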